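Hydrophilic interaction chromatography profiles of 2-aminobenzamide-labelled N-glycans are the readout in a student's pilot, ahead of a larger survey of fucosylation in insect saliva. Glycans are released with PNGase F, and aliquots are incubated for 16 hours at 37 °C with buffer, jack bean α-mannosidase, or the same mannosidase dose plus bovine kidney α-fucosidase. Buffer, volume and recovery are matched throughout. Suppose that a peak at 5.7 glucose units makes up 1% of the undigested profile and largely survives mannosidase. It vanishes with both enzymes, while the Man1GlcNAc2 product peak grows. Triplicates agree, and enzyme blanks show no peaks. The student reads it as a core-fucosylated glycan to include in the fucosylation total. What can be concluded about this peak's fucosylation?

Disappearance on adding fucosidase is suggestive, and matched recovery, agreeing triplicates and clean blanks make handling loss or enzyme-derived peaks unlikely. The equal mannosidase dose also excludes simply having added more of that enzyme.

If the peak were a core-fucosylated glycan with only α-mannoses on its arms, however, mannosidase alone should trim it towards fucosylated Man1GlcNAc2, near 3 glucose units. Core α1,6-fucose, the form compatible with PNGase F release, is not expected to protect those arms. Yet the peak largely survives, suggesting that something else caps them. Removing core fucose from such a glycan should move it only about half a glucose unit, leaving it far above Man1GlcNAc2. Core fucose alone therefore explains the proposed conversion poorly.

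An unfucosylated glycan could give the same observations. Fucosidase purified from kidney may carry other glycosidases, such as β-N-acetylhexosaminidase. Over 16 hours, even a trace could uncap a species making up 1% of the profile, allowing mannosidase to reduce it to Man1GlcNAc2. Such activity has not been shown here, but it would repeat across triplicates and be invisible in blanks lacking labelled substrate.

Nor does growth of the product peak identify its source. Any other core-fucosylated glycans trimmed by mannosidase would feed that peak once fucosidase was added. The 5.7 peak could thus have lost fucose and moved elsewhere, or lost a different residue altogether. Its small size limits the error in this pilot, but the same assignment rule would carry into the survey.

The peak is sensitive to something in the fucosidase preparation when mannosidase is present, and its fucosylation remains unestablished. I would report it as unassigned and leave it out of the total unless tandem mass spectrometry of the collected peak shows a deoxyhexose on the labelled core GlcNAc.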